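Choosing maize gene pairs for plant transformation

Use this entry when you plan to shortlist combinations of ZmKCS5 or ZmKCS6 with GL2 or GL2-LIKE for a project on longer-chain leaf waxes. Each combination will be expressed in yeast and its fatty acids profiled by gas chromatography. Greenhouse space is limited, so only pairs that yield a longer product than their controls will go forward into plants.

1. Use wild-type diploid INVSc1 or BY4743. Both support extension by these pairs, whereas haploids lacking ELO3 do not.
2. Express both genes from the GPD promoter on high-copy plasmids. In INVSc1, the familiar 48-hour GAL1 induction raises existing fatty acids but yields nothing beyond the native 28:0, so it would eliminate good candidates.
3. Build empty-vector, synthase-only and accessory-only strains, so that you can tell whether a new product needs both proteins.
4. Grow everything in selective glucose medium for 72 hours at 30°C. Expect the pairs to make 30:0. Keep the sugar and timing as written, since either may matter as much as the promoter.
5. Confirm that a trace of 30:0 added to a spare extract is visible. Otherwise, poor detection could cost a pair its place.
6. Record total amount and longest chain in separate columns, because more product need not mean longer product.
7. Advance each pair that makes a longer chain than all its controls. Include those that stop at 30:0, since maize reaches 34 carbons and yeast does not set the plant's limit.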